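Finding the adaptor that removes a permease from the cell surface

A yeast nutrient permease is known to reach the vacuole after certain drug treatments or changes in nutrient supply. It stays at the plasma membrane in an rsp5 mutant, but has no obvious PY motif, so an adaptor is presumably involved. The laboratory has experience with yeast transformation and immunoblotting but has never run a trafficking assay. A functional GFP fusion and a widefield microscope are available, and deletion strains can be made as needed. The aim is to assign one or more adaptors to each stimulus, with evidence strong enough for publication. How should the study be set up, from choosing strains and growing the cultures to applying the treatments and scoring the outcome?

I would screen adaptor deletions by microscopy, confirm hits by immunoblotting, and then complement them.

Start with wild type, your rsp5 mutant and single deletions of ART1 to ART10, plus bul1 bul2, all in one background with the fusion at its native locus. Use prototrophs or matched auxotrophies, since supplements affect trafficking.

Establish the assay in wild type first:

- Grow cells at 30°C in defined medium that supports permease expression, usually without any of its substrates, to an OD600 of 0.3 to 0.6.
- Split each culture between vehicle and stimulus. Typical starting doses are 50 µg/mL cycloheximide, 200 ng/mL rapamycin or 0.1 to 5 mM substrate.
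- Image at 0, 30, 60 and 120 minutes with fixed exposures. Mount cells in their own medium, because washing can itself trigger endocytosis.
- Run Mup1-GFP as a positive control. Adding 20 µg/mL methionine to methionine-free cultures gives Art1-dependent internalisation within an hour, but needs a methionine prototroph.

Screen at the earliest time when wild type has mostly cleared its surface. Measure rim fluorescence relative to time zero in about 100 cells per condition, blinded, using three independent experiments as your replicates. A retained rim indicates an internalisation defect, whereas endosomal puncta suggest a later sorting problem.

For publication, support each assignment with these tests:

- Blot for GFP to show that the full-length fusion persists and less free GFP accumulates. Heat TCA extracts in sample buffer at 37°C, since boiling aggregates permeases.
- Show rescue by the adaptor under its own promoter, but not by an equally expressed PY motif mutant.
- Show reduced permease ubiquitination 5 to 15 minutes after stimulation, or about 30 for cycloheximide.
- Confirm that an unrelated cargo still internalises.

Redundancy is common, so combine partial hits and paralogues such as Art2 and Art8. If no deletion has an effect, try another nitrogen source and report assignments separately for each medium. In the Sigma1278b background, for example, cycloheximide-induced Can1 endocytosis needs Bul1/2 on ammonium but appears not to on proline. If that fails, request the ninefold arrestin deletion strain and, if it blocks uptake, add adaptors back individually.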